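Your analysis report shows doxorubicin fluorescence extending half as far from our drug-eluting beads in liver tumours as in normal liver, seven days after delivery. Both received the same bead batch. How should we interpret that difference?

The difference means that detectable doxorubicin lies closer to the beads in tumour at day seven. Poorer penetration is plausible, but I would not yet conclude that, because the profile also reflects release, clearance and how well the drug fluoresces. Using one batch makes loading an unlikely explanation, but the beads need not remain equal sources for a week.

I would consider these explanations, in this order:

- Transport may really be shorter. Densely packed tumour nuclei capture doxorubicin near the source, and fibrous stroma can slow its spread. Range should then fall with nuclear density or collagen staining on adjacent sections.
- The measurement may favour liver. Its strong autofluorescence can extend the apparent tail, while DNA binding quenches doxorubicin in cell-rich tumour. Subtract background separately for each tissue, using untreated samples if available, and compare the distance at which each profile falls to half its own peak.
- Tissue damage may differ. Necrosis changes both drug retention and spread, and lost blood flow reduces washout, so infarcted liver could show a wider halo. Score necrosis on H&E and compare viable and necrotic regions separately.
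- Beads may lodge differently. Clusters supply more drug than single beads, so compare similar clusters and check neighbouring sections for beads just outside the plane.
- Beads might empty faster in one tissue, leaving a late halo that understates earlier spread. Compare unsaturated signal just inside the bead edges, a rough check because concentrated doxorubicin quenches itself. If it differs, day seven alone cannot separate source from tissue effects.

The quickest check is to reanalyse the existing images with tissue-specific backgrounds, normalised profiles and matched clusters, treating each animal or patient as one replicate. If the gap disappears, it probably reflected detection or source strength. If it persists in regions of similar viability and bead signal, a real difference in distribution is likely. Mass spectrometry of microdissected bands around the beads would confirm that independently of fluorescence, while a time point at one to three days would help separate slow spread from later loss.

For now, report that fluorescence extended half as far in tumour. To judge whether that matters for treatment, map cleaved caspase-3 and Ki-67 against bead distance, since the limit of visible fluorescence need not be the limit of drug activity.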